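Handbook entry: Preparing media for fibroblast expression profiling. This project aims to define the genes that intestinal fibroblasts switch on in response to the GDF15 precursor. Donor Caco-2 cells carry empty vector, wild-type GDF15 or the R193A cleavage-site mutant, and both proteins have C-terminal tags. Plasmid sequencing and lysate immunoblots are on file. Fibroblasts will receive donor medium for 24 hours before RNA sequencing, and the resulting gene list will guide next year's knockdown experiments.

Qualify the medium before treating any fibroblasts. Caco-2 still makes mature-sized GDF15 from R193A, so the intended precursor signature could include responses to mature protein.

1. Blot reduced medium from all three donors for the tag. Lysates hold almost exclusively precursor even with wild type, so the filed blots cannot validate the mutant.
2. Run the same constructs in SW480, where the mutation works, to show what successful blocking looks like.
3. Quantify precursor at 35–40 kDa and mature protein at 12–15 kDa. Compare mature/(mature + precursor) between mutant and wild type within each line, because baseline processing varies.
4. Scan the whole precursor for two arginines separated by two residues, since another site may be cut. Residues 209–212 are an untested candidate whose product would look normal in size.
5. If mature protein persists, change donors or try a double mutant, then recheck secretion and processing.
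6. Order sequencing only when mature protein is negligible. Expression data cannot tell you afterward which form in a mixture induced a gene.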